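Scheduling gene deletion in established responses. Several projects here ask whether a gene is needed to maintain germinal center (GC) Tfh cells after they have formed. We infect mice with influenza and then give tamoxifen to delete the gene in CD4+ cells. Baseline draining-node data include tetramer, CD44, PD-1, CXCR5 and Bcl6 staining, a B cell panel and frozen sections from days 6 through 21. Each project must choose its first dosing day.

Start tamoxifen only after GCs are present and Bcl6 in PD-1^hi CXCR5^hi cells has climbed clearly above the intermediate level. This gate is already populated on days 6–7, before GCs form, so dosing then would confuse failed development with failed maintenance.

1. Count GC B cells and image GL7+ IgD-negative areas, because T cell markers cannot establish that GCs exist.
2. Apply fixed CXCR5-negative, intermediate and high gates to tetramer-positive CD44^hi CD4+ cells, so that days are comparable.
3. Record Bcl6 mean fluorescence intensity (MFI). Early and mature cells both score positive, so percentages conceal the large rise between them.
4. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI). Expect about 1 early, when the high gate resembles PD-1+ CXCR5+ cells. Keep the raw values, because the denominator can move.
5. Choose a day with confirmed GCs and a ratio well above 1, probably near day 14. Check that the frequency of qualifying cells follows GC B cells, as it should for GC-Tfh.

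Reports from other labs are mixed, so verify this timing in your strain before dosing.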